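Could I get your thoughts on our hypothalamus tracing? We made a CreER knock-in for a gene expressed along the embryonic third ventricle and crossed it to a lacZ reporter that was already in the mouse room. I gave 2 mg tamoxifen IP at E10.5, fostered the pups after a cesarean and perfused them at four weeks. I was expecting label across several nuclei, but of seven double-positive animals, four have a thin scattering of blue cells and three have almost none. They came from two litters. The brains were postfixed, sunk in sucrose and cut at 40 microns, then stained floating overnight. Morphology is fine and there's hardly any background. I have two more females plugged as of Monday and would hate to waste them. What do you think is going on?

I suspect weak or mistimed recombination first, but do find out exactly which reporter you have. Z/EG and Z/AP actually express lacZ before recombination and lose it afterward. Here is how I would rank the possibilities.

1. The pulse may be mistimed or too weak. Tamoxifen acts mostly over the following day or so, so check that your gene is well expressed by E10.5 to E11.5. If it peaks at another age, dose then. Use fresh, fully dissolved tamoxifen, and try 2 mg on two consecutive days before raising the single dose.

2. The knock-in may express CreER poorly, especially if the selection cassette remains. Compare Cre with the native transcript by in situ hybridization, and remove the cassette if possible.

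3. The postfix may have inactivated the enzyme. If it was overnight in 4% paraformaldehyde, this becomes my top suspect. Limit it to 30 to 60 minutes on ice. Immunostain spare sections for beta-galactosidase now, since many more cells by antibody would confirm it.

4. The reporter may be insensitive or silenced. Some older lacZ lines recombine inefficiently or express poorly in postnatal brain. ROSA26R labels most adult forebrain neurons with suitable drivers, but may miss some in certain lineages, though that is unsettled. Stain adult hypothalamus from a cross to a proven Cre, if anyone has some. The lasting fix for low sensitivity is Ai14, with a no-tamoxifen control.

I would use your two females as a quick diagnostic. Dose one at E10.5 and the other at peak expression, or E12.5 if that is unknown, and collect each litter two to three days later. Fix the dissected brains for about 30 minutes, bisect them to expose the third ventricle, and stain with a known positive, saving a couple for in situ.

Strong label after the E10.5 dose points to your adult fixation or later loss of reporter expression. Strong label only after the other dose means timing. If both are sparse despite good Cre expression, move to Ai14, which is worth sourcing now.

If expected nuclei stay blank despite good recombination and staining, cross-check with a neuronal reporter such as Tau-lox-STOP-lox-mGFP-IRES-nLacZ before excluding them. Match the dose and age, and keep your other reporter for progenitors, which Tau misses.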